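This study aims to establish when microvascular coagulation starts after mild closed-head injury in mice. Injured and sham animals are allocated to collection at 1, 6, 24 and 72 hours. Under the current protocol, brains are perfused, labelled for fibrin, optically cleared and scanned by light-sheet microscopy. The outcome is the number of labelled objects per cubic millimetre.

The conventional analysis would define onset as the first excess over shams. However, even whole-brain scanning counts only material that survived perfusion. Loose early coagula may be lost, which matched shams cannot reveal. That comparison will therefore date stable deposition only.

Onset will be estimated in an additional cohort imaged alive, without heparin. We will record fluorescent fibrinogen through thinned skull by two-photon microscopy, collecting stacks at four to six sites and time series of 15–45 minutes. Bright moving aggregates and fixed occlusions will be separate outcomes, and dark segments lacking flow will be noted.

Values will be summarised per animal and compared with shams from the same preparation. First detectable coagula and first perfusion-resistant deposits will each receive a date. A positive first time point will trigger earlier sampling.

Because direct evidence for washout is lacking, imaged brains will subsequently be perfused and scanned. An early excess confined to live recordings will suggest washout, although turnover or low power could contribute. Conclusions about onset will apply to superficial cortex.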